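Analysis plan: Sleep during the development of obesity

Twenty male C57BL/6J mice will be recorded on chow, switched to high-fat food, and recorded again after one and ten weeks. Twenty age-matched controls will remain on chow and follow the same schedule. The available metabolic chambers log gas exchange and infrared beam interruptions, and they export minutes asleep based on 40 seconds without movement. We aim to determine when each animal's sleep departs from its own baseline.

**Rationale.** Sleep will be measured by EEG/EMG at every visit. Beam-derived scores can conceal the one to two additional hours of daily sleep that accompany diet-induced obesity, whether the threshold is 20, 30, 40 or 50 seconds. Subtracting each animal's baseline will not remove an error that changes as it fattens. The first week also needs direct measurement, because sleep can rise to obese levels while activity remains comparatively high.

**Steps.**

1. We will implant electrodes and allow recovery before baseline. The primary outcome will be each mouse's change in EEG sleep, compared between diets at each visit, for the whole day and for each light phase.

2. We will summarize beam counts per mouse by phase and in two-hour bins, labeled as locomotor activity. A session without usable EEG will contribute no sleep value.

3. We will compare weight gain with that of unrecorded mice on the same diets. Tethering in cages with sparse bedding and no nesting material can prevent normal high-fat gain. If gain stalls, we will revise the housing before continuing.

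4. Before using any chamber sleep estimate, we will check it against simultaneous EEG for each group, phase and visit:

   Bias per mouse = chamber sleep − EEG sleep.

   Comparison error = mean high-fat bias − mean chow bias.

   For changes over time, we will subtract the baseline comparison error. The result must be small relative to the expected effect. An error of −60 minutes would cancel a true one-hour increase. Any tuned threshold will be tested on other animals.

5. We will regress EEG wake time and activity separately on both current weight and percentage weight change. Wake time may follow both predictors even when activity follows weight alone.

**Limits.** The supporting evidence comes from males of this strain and lacks paired recordings, so no correction factor is available. Longer thresholds and other sensors are untested and would have to pass step 4.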